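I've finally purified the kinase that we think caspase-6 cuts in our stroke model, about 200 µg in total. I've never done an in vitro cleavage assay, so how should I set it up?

Start with an enzyme titration, using 1 µg of kinase per 20 µL in 25 mM HEPES, 25 mM MES, 100 mM NaCl, 0.1% CHAPS, 1 mM EDTA, 10% sucrose and fresh 10 mM DTT at pH 7.4. Add active caspase-6 at 0, 10, 30, 100 and 300 nM for one hour at 37 °C, boil in sample buffer and run a Coomassie gel. For a western, 100 ng is plenty.

Alongside, run 0 and 100 nM at pH 7.0 and 6.5, since ischaemic neurons acidify, which could speed or slow cleavage of your kinase.

Include caspase alone, caspase pretreated for 15 minutes with 20 µM Ac-VEID-CHO, and lamin A as a positive control at both pH extremes. Freeze the remaining kinase in small aliquots.

Discrete fragments at tens of nanomolar are encouraging, while cleavage only at 300 nM is less persuasive. If nothing happens, extend to four hours. Run any fragments beside your stroke lysate, then map the site by mass spectrometry and confirm with an Asp-to-Ala mutant.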